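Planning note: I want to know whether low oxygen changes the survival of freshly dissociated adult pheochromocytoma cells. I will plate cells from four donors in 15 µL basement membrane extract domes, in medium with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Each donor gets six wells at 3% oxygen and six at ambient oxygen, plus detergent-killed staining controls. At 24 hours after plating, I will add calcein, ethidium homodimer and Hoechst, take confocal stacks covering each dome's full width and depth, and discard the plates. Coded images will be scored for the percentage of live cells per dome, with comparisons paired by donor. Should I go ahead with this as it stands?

The first consideration is whether the cells experience the intended oxygen levels for most of the 24 hours. A 15 µL hemispherical dome has a radius of about 1.9 mm. With oxygen diffusing at roughly 2 × 10⁻⁵ cm²/s, the dome and a few millimetres of overlying medium equilibrate within a few hours, leaving most of the day at the target level.

Respiration could push the dome centre lower. Seeding density is not stated, but assuming ten thousand cells each consuming around 3 × 10⁻¹⁷ mol/s, the drop is of order 10 µM. Medium holds about 30 µM at 3% oxygen and nearly 200 µM in air, so the arms remain widely separated, and ordinary seeding should not produce anoxia. Stacks covering the whole dome also avoid selecting a favourable region.

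A live percentage could mislead if cells multiplied or dead ones disappeared. Adult pheochromocytoma cells divide very slowly, however, and one day allows little proliferation or overgrowth by stromal cells. The matrix retains dead cells, whose nuclei should mostly remain countable over that interval. Any effects of the growth factors or DHEAS on longer-term differentiation likewise have little time to develop, and both arms share the medium.

Staining in air reoxygenates the low-oxygen arm, but an hour or so is short beside the exposure and leaves little time for new deaths to progress to membrane rupture. The small dyes can penetrate the gel on that timescale, with the detergent-killed controls revealing any failure to label dead cells at depth. Dissociation damage and donor differences are shared within each pair, while coding guards against scoring bias. Four donors limit sensitivity to small effects, but pairing by donor correctly treats them as the replicates.

None of these effects is likely to distort a comparison of survival at 24 hours appreciably, so the experiment should go ahead as planned.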